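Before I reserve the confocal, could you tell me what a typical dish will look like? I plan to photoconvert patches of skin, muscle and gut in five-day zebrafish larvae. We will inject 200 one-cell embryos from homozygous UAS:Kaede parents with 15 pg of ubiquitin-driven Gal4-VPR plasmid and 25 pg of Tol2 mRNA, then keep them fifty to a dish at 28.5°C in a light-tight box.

Premature conversion by room light is what most Kaede users fear, and your box takes care of it. My attention goes to how widely and how long the driver will be made. An engineered regulator with a good record in small groups of cells may behave quite differently when a whole embryo produces it continuously, and a promising early signal is no guarantee of later health.

In your embryos, Tol2 will make a ubiquitous Gal4-VPR construct permanent. Expect green fluorescence within hours, followed by losses that leave essentially no survivors on day five. You would forfeit the session and might well blame your needle.

The trouble is specific enough to avoid. QF-VPR has the same activation domain and similar early activity, yet most embryos tolerate it at this dose. Gal4's DNA-binding domain thus appears to be far more toxic, though we don't know why. Starting with 1,000 eggs would not solve that, so change to QF-VPR with QUAS:Kaede, and pilot 1, 3, 7.5 and 15 pg with transposase. If you must keep the UAS fish, test Gal4 under a heat-shock promoter or in one tissue at a time. Reserve the confocal once a pilot gives normal five-day larvae with enough Kaede to convert.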